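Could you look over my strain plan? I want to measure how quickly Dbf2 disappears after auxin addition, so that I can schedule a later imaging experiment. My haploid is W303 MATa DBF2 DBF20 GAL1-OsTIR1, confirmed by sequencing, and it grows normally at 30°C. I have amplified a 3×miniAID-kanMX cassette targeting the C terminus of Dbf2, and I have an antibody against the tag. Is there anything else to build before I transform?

Depletion curves arise when galactose induces OsTIR1 and auxin lets it mark the tagged protein for destruction, so the band fades across successive samples. They require a strain that tolerates the tag beforehand.

That requirement fails when the tag sits on an already weakened protein that is the only source of an essential activity. In dbf2-2 dbf20Δ cells, one or three C-terminal miniAID repeats are lethal without induction, and CDC14-TAB6-1 must go in first. Your cells have intact DBF20, which supports life even without Dbf2, and your target is wild type. Go ahead and tag directly.

Select on YPD with G418, check both junctions by PCR, and sequence the fusion. Compare the growth of independent clones with the parent, then freeze them. Grow a culture in raffinose at 30°C, induce with galactose, and add 0.1–0.25 mM indoleacetic acid. Blot samples taken before and after addition alongside a solvent-only culture, normalizing to a loading control. Judge depletion from the blot, because Dbf20 should keep the cells dividing.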